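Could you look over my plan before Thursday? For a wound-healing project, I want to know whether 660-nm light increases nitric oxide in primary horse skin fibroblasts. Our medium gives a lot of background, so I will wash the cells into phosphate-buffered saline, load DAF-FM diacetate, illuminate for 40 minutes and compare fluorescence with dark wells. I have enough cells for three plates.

Put 8 mM sodium pyruvate in that saline, or you could miss a response simply because you removed the cells' fuel. In retinal pigment epithelial cells, red light tends to lift the signal modestly with pyruvate, leave it unchanged without substrate, and lower it with succinate. That evidence is narrow and may not transfer to your fibroblasts or wavelength. Spend your first plate comparing pyruvate, plain saline and any fuel you would prefer, including glucose, each with illuminated and foil-covered wells. Calculate 100 × (lit − dark)/dark within each buffer, and plan the remaining plates from that.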